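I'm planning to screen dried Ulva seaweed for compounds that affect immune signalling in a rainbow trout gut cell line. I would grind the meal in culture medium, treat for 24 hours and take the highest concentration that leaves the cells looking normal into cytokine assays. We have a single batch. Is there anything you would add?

Add a washed preparation. With dried Chlorella and Spirulina, washing before cell breakage increases the dose pig IPEC-J2 cells tolerate for up to eight hours by around tenfold to a thousandfold. Whether seaweed and trout cells follow suit is unsettled, but if so, your screen could miss activity through underdosing.

Split a 10% w/v slurry in isotonic medium. Give half two low-speed washes in medium, reserving the liquid, and return it to volume. Bead-grind both at 4°C until microscopy shows breakage, spin at 200 × g for 10 minutes and keep supernatant aliquots at −70°C.

Plate both extracts, the reserved liquid and medium controls together for 24 hours. Step tenfold from 1% to 0.0001% original meal, refining where cells round up or lift.

If tolerance is identical, leave washing out. If it improves, compare blank-corrected protein and discount any gain explained by lost material. For a remaining gain, confirm that cytokine activity survives washing before switching. Record both limits and screen healthy cells at half the relevant one.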